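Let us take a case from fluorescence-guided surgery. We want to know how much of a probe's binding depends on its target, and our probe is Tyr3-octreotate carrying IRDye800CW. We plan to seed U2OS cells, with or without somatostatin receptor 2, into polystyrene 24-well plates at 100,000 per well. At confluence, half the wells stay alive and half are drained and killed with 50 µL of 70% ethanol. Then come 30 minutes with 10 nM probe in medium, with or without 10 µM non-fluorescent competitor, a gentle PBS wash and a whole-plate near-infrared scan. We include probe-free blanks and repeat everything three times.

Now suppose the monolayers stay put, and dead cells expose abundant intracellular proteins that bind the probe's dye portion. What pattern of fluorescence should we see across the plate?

We should see strong fluorescence in all the dead-cell wells given probe, with or without the receptor and with or without competitor. Among the living wells, only receptor-positive cells without competitor should be bright. The other living wells should be dim, and the probe-free blanks should sit at background.

Living cells have intact membranes that keep this charged probe away from their intracellular proteins, so retention depends on the receptor. A 1,000-fold excess of competitor occupies that receptor and removes most of the signal. Ethanol makes the membranes permeable, letting the probe reach abundant proteins that bind its dye. Both cell lines contain those proteins, and the competitor, lacking the dye, cannot block them. If some receptor survives the ethanol, it may add a blockable component on top.

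Could the ethanol instead make the plastic sticky, so that we mistake a coated well for labelled cells? It would have to change the surface substantially, but polystyrene tolerates brief contact with 70% ethanol well, and here the well floor remains covered by a confluent monolayer. Altered plastic is therefore not a credible source of the strong signal.

We can read the living wells as showing target-dependent binding, and the dead wells as showing dye-mediated binding that needs no target. In surgery, this means that dead tissue reached by the probe could glow without expressing the receptor.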